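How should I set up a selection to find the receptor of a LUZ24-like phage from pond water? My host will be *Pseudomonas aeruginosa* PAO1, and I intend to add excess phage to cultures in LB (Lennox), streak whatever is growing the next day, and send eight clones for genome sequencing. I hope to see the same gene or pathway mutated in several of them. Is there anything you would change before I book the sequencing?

Most people would start with LB and, if the cultures stayed cloudy, add more phage. But some LUZ24-like phages multiply on PAO1 in LB while killing too weakly to select anything, so you could end up sequencing ordinary sensitive cells. In acetate minimal medium, those phages clear the strain and select mutants lacking their receptor, the polysaccharide Psl.

That is known for two close relatives in one PAO1 background, and results differ between labs, so test yours. Use LB and MOPS minimal medium with 20 mM acetate, calcium chloride and ferrous chloride. Start triplicates at 10⁵ CFU/mL, with and without one phage per cell, and read OD600 hourly for 24 hours at 37°C. Look for infected cultures that stay clear or lyse while controls grow, even if they later regrow.

To select, shake about 10⁵ cells with 10⁸ PFU per sealed 200 µL well for 36–48 hours. Streak survivors three times, confirm resistance, sequence alongside the parent, and verify candidates by adsorption and complementation.

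Start with LB if it clears, use acetate if only that clears, and try other conditions if neither does.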